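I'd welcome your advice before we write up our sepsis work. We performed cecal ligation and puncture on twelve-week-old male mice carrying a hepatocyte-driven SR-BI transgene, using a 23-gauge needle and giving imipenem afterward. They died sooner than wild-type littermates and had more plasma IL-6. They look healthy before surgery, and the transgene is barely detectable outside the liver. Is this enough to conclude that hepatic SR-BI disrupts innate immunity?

That conclusion could mislabel adrenal insufficiency as an immune defect. Even a liver-confined transgene can leave the HDL-dependent adrenals almost without lipid in healthy-looking mice, limiting corticosterone once sepsis begins.

Check baseline adrenal Oil Red O staining and 24-hour corticosterone against littermates. Then repeat the surgery with four arms, giving each genotype either methylprednisolone plus fludrocortisone or vehicle. Ask whether treated transgenics outlive vehicle transgenics, because steroids can also level the genotypes by worsening wild-type survival. Improvement backed by lipid and hormone deficits implicates the adrenals, while no improvement favors other mechanisms.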